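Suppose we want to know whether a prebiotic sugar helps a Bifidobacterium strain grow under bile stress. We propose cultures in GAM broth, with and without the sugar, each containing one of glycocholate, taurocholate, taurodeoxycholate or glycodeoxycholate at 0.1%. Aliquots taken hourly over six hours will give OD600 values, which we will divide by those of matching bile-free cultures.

Blank-corrected OD600 is approximately k × f × N, where k is an optical constant, N is culture cell density, and f is aliquot density divided by culture density. The treated-to-control ratio therefore tracks growth only if k and f cancel. Mixed liquids give f = 1, but GAM with 0.1% glycodeoxycholate can gradually solidify, leaving both factors unknown. We must therefore preserve flow by using 0.05% glycodeoxycholate. The others can remain at 0.1%, including taurodeoxycholate with its identical core. Evidence is scant and comes from lactobacillus work, so verify six hours of pipettability with this organism and sugar.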